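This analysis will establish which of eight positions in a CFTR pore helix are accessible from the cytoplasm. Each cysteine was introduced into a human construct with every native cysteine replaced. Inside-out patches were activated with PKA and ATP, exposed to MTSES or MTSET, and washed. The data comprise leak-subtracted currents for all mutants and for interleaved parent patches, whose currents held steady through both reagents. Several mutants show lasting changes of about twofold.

Lasting changes of this kind arise when a reagent forms a disulfide with an accessible cysteine and the adduct alters conduction or gating. Assigning the change to the introduced cysteine requires that the rest of the preparation be unresponsive.

That requirement can fail in C832A-CFTR, which keeps other native cysteines. There, cytoplasmic MTSES at 50 µM causes strong, irreversible inhibition, and MTSET doubles or triples current regardless of PKA. A persistent tripling is then uninformative, whereas responsive regulatory-domain sites rise roughly ten- to twentyfold before PKA. Reports vary between laboratories, so each background should be checked locally.

Our parent has no cysteines and held steady in both reagents. The standard analysis therefore applies:

1. For each patch, calculate I(after washout)/I(before reagent).
2. Summarize log ratios by construct and reagent, with confidence intervals.
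3. Compare each mutant with the parent, adjusting for multiple comparisons.
4. Score significant, lasting changes as evidence of accessibility.

MTSES data will be retained, and twofold effects can count. Unchanged positions remain unresolved, since labeling can be functionally silent.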